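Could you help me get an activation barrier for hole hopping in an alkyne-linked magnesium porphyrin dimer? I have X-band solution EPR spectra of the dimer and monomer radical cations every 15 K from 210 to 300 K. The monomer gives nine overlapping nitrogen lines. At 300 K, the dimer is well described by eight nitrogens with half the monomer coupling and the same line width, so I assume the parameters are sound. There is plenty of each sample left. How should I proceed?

Measure the proton couplings before fitting any rates. Your monomer width probably contains unresolved protons, whose contribution hopping narrows by up to √2. Finite hopping adds broadening that can offset this, so your match proves neither negligible protons nor fast exchange. Nitrogen-only simulations may fit badly or overestimate rates.

1. Check that the monomer includes the linker, then record ¹H ENDOR of both frozen samples. Matching spectra justify transferring couplings.
2. Simulate the ENDOR to obtain isotropic couplings, correcting DFT values if they put too much spin on the linker.
3. Exchange the largest proton couplings alongside nitrogen, with each nucleus coupled only while its site holds the spin.
4. Refit the monomer's residual width at every temperature using this model with negligible exchange. Your old width would count protons twice.
5. Fix these widths and fit only k, taking uncertainty from a 5% rise in root-mean-square deviation.

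Before calculating a barrier, check localization with near-infrared spectra and discard temperatures where a similarly sized delocalized dimer broadens. The evidence for this approach is limited, so fit with and without protons to gauge your bias.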